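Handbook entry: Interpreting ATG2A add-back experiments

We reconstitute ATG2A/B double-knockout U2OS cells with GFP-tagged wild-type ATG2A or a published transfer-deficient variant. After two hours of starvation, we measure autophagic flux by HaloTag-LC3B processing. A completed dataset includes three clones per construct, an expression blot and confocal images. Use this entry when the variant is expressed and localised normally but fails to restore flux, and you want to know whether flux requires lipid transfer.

1. **Find out whether this exact variant still tethers membranes under relevant conditions.** This matters most, because ATG2A both joins membranes and moves lipid, and losing either activity could prevent rescue. A correctly localised protein may still miss its second membrane. Tethering defects have been reported for several transfer-deficient variants, but only in one brief, unquantified in vitro observation. Their extent and importance in cells are unknown.

2. **Measure tethering if suitable data are missing.** Purify variant and wild type, and compare capture of fluorescent liposomes by membranes immobilised on beads. Use a range of concentrations, because a weak tether can look normal at saturation. Run a sample without protein, because native vesicles can bind liposomes by themselves.

3. **Measure transfer under matching conditions.** Keep lipids, vesicle sizes and partners constant, since WIPI4 and membrane-anchored LC3B stimulate both activities. Prepare donors with 2% NBD-lipid and 2% rhodamine-lipid, and divide the NBD signal by its value after detergent solubilisation. This cannot replace step 2, because reduced tethering itself slows transfer.

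4. **Correct bead measurements for donor binding.** More bound donor gives more fluorescence even without transfer. Calculate R = (dequenching dye signal − bleed-through) / quencher-channel signal, then divide by the no-protein R. A value above one indicates dequenching beyond simple attachment. If you score lipid left after washing, verify that the tether washes off and confirm by dequenching, since attached donors could pass for transferred lipid.

5. **Choose the conclusion that the data allow.** Preserved tethering with lost transfer and rescue supports a transfer requirement. If tethering is reduced or unmeasured, write: "These residues are needed for flux beyond their role, if any, in targeting. Lipid transfer may be required, but defective tethering cannot be ruled out." Additional clones cannot remove this caveat, because all carry the same protein. Do not infer that transfer is dispensable. A claim that ATG2 itself is required needs no such qualification.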